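A virologist would naturally assume that a particle open enough to admit nucleotides will reveal its need for IP6, a capsid stabiliser. But non-replicating HIV particles, lightly perforated with melittin, make DNA without added IP6. Residual membrane possibly steadies the core. More generally, you can take away one support and see nothing if another bears the load.

Now take that thought to a vineyard.

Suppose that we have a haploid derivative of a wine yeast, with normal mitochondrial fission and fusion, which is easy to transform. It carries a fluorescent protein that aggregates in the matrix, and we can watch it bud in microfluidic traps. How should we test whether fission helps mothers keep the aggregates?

You will want to remove fission and count the buds that inherit. But that is one subtraction and one endpoint, and a second support would make the subtraction look harmless. Fission is our IP6, and retention our DNA. What corresponds to the membrane? In laboratory yeast, deleting DNM1 lets fusion build nets that concentrate aggregates, hiding or reversing the defect. Suspect the same false acquittal in wine yeast, and check by imaging whether aggregates sit in nets.

The virologist can adjust a dose, whereas we must prevent the nets genetically. Delete DNM1, then FZO1, and verify that the mitochondria are tubular. Compare that double mutant with wild type, looking for slower clustering and greater inheritance, and remembering that it lacks fusion too. Then add dnm1Δ mgm1Δ to investigate the clustering still possible through the matrix.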